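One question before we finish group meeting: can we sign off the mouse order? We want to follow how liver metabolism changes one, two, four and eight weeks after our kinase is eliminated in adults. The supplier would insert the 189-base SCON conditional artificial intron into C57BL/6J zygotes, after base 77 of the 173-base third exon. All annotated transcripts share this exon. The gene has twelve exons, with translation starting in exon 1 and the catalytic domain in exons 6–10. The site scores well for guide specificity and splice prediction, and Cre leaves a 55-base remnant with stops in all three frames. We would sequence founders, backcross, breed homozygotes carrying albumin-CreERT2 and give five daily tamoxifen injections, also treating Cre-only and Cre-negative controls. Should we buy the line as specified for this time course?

Exon 3 is shared by all annotated transcripts and lies well upstream of the catalytic domain, so isoform escape is unlikely, and a stop there should trigger nonsense-mediated decay. Adult hepatocytes normally turn over slowly enough for an eight-week study, and the treated controls cover tamoxifen and Cre effects. Before recombination, the insert divides the exon into pieces of 77 and 96 bases, both workable exon sizes.

The knockout, however, depends on the remnant staying in the message. Unlike a conventional floxed allele, SCON deletes no coding sequence. Cre removes the branch point, disabling the small intron but leaving its splice donor. In a reporter with no downstream intron, that donor would have no partner. In this gene, the acceptor of exon 4 is available, so the reading frame of each possible product matters.

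Retaining the remnant introduces the intended stops. Skipping all of exon 3 removes 173 bases and shifts the frame, which should also give a null. But splicing from the surviving donor to exon 4 removes the remnant, with all its stops, together with the last 96 bases of exon 3. That is exactly 32 codons. Unless the new junction happens to create a stop, this message would escape decay and encode a kinase with its entire catalytic domain. Good splice scores offer no reassurance, since a strong donor could favour this route, and founder sequencing would not reveal it.

Results on this kind of skipping differ between labs. How often that splice would occur here, and whether the shortened protein would function, are unknown. The frame arithmetic is certain, however, and the risk of residual kinase activity is far cheaper to remove now than after a year of breeding. The order should not be signed as specified. The supplier should move the insertion to a site where splicing from the remnant donor to exon 4 shifts the frame.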